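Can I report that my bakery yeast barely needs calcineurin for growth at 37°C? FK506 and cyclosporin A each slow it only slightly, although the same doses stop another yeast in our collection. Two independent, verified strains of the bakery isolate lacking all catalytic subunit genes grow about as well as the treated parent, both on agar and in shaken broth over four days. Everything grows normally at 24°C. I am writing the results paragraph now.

Yes, you can report that.

A mild response to these drugs misleads when it is your only evidence. Each must accumulate in the cell and bind its own partner protein, and both can leave calcineurin partly active in one strain while stopping another. Removing the gene then does more harm than either drug predicted.

Your isolate, however, has already been tested without any catalytic subunit. Those cells have no calcineurin activity left to explain their growth, and agreement between independent mutants makes a chance suppressor unlikely. They also grow well in broth, so the result is not peculiar to agar.

Analyze the data as you normally would. Divide each untreated mutant's growth rate by the untreated parent's at 37°C, do the same at 24°C, and give both ratios with their variation across replicates. Present the drug results as supporting evidence. You can then write that calcineurin is largely dispensable for this isolate's growth at 37°C in the media tested. Keep the claim to that condition, since other stresses may require the enzyme.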